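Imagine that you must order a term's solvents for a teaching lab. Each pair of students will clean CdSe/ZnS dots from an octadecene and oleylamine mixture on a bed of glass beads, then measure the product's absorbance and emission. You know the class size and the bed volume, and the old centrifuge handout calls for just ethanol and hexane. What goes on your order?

Your order depends on what captures the dots. Silanized nonporous beads hold them when you load in methanol, which leaves the oil undissolved. Wash with methanol, then ethanol, and elute with hexane. Don't bank on ethanol precipitation: those clumps don't visibly stick to slides, and retention in beds is undetermined.

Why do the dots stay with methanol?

Possibly the oil carries them as it wets the beads, though the bed and frits might also trap them.

Capture is established for one formulation, so try yours on a small column. If it holds, order all three solvents, scaling from that run.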